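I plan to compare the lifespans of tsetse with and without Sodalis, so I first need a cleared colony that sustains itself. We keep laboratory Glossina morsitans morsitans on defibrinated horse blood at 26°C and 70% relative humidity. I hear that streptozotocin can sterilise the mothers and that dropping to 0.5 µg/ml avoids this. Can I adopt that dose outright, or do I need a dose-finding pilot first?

You can adopt it outright. With your flies, blood and rearing conditions, continuous feeding at 0.5 µg/ml preserves fecundity and gives fertile, Sodalis-free offspring. Their Wigglesworthia and Wolbachia densities are normal too, which matters for your lifespan comparison. The sterility you heard about occurs at 2.5–20 µg/ml, where the ovaries atrophy and deposition ends after the first cycle despite normal Wigglesworthia qPCR readings.

Put the drug in every meal from emergence, feeding three days a week. Mate the females at three to four days old and keep dosing while they reproduce. As part of routine colony records, count larvae per surviving female against untreated controls through at least the second cycle, since even a female becoming sterile can deposit once.

Save the pupae by cycle. Judge clearance in the offspring, using qPCR and microaerophilic culture with untreated flies as positive controls. Intercross the cleared cohorts on drug-free blood, recheck every two weeks, and draw your lifespan groups from their descendants. Start your next batch of newly emerged females on 0.5 µg/ml.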